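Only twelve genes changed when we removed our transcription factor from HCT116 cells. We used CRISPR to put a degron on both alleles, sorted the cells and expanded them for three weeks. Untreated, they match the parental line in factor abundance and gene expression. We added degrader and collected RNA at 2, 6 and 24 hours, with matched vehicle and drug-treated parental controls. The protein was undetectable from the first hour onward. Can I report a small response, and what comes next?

Yes. A short list can mislead when dividing knockout pools are harvested a week or more after guide delivery, because overgrowth or compensation may erase the response. Evidence for that is mixed, and earlier sampling is the check. Your cells kept their protein until you added degrader, so you have already sampled the first hours of loss.

Proceed normally. Compare degrader with vehicle at each time, exclude drug effects seen in parental cells, and confirm the hits independently. Report a small acute response under these conditions.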